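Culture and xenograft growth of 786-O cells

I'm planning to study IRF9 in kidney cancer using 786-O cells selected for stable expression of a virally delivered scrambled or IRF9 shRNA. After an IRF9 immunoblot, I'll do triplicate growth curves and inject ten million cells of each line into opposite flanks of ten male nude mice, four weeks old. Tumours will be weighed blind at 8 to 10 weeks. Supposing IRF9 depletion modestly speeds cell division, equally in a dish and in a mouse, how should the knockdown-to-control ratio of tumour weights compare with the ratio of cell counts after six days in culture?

The hairpin must keep working for 8 to 10 weeks without selection, so could knockdown fade? Integrated hairpins usually persist that long, and cells that regained IRF9 would divide more slowly here, so they would not take over. Some silencing might trim the difference, but is unlikely to erase it.

The advantage compounds with each division. As a rough illustration, 10% faster division gives a 1.4-fold ratio over five doublings in culture, and twofold over ten generations in a tumour. Tumours grow more slowly, but regrowth from the surviving inoculum and weeks of cell turnover should involve more generations. Both ratios should exceed one, with the tumour weight ratio probably the larger.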